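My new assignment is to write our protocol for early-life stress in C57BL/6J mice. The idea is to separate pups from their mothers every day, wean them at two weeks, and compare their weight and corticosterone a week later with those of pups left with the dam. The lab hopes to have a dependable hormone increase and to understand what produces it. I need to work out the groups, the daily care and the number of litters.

I should choose the weaning food first and write it into the treatment. Recovery gel alone gives lighter pups with higher corticosterone on day 21. Moistened complete chow gives pups close to dam-reared controls on both counts. If I leave the choice to whoever fills the cages, I leave the main result to them too.

We want the increase, so I'll use DietGel Recovery alone from day 14, after separations of 4 hours daily on days 2–5 and 8 hours daily on days 6–13. I'll order the reformulated product, which raises corticosterone in both sexes. The discontinued original is only known to do so in males.

Each cage will get one cup for up to four pups, or two cups for a larger litter, replaced every two to three days. The pups will be underweight, so I'll agree on weighing and humane endpoints with the veterinarian beforehand. Missing nutrients might explain the effect, but so might low calorie intake.

Next come the groups. Dam-reared controls alone cannot tell me whether the daily separations contribute anything, and that is still an open question. I'll add unseparated litters weaned on day 14 onto the same gel.

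For numbers, I'll estimate the difference for each planned comparison on our own diet and use about 16 × (SD/difference)² litters per group. SD is the standard deviation of litter means, and this gives 80% power at two-sided α = 0.05. Any later chow experiment will need its own estimate, since even a scaled-down gel effect won't serve.

The methods will list product, formulation, amount, feeding window and the absence of chow, and every repeat will match them. I'll report the rise as diet-dependent, and credit separation with a share only if separated pups exceed the unseparated pups on gel.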